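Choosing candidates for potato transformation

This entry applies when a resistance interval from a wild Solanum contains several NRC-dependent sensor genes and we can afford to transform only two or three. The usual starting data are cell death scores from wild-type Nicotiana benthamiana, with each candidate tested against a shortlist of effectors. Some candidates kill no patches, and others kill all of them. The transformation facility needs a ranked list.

1. Retest candidates that kill everywhere by expressing them alone in nrc2/3/4 and wild-type plants before ranking anything. A genuine resistance protein can activate N. benthamiana's helpers without an effector, so discarding it could lose the gene you want. Death restricted to wild type points to those helpers.

2. Keep such candidates in the knockout. A milder promoter may not silence them, and adding donor helpers to wild type leaves the resident ones active.

3. Test 35S-driven donor NRCs with and without each candidate, starting with NRC2 for NRC2-dependent sensors. Choose a quiet pairing, because donor helpers can also misfire. Little is known about how often mismatches occur, so check every candidate.

4. Verify the helper with a known compatible sensor and effector, because an inactive helper also looks quiet.

5. Co-infiltrate candidate, helper and each effector, starting at OD600 0.2, and score at three days. Include no-effector and known-pair controls to reveal background death and failed infiltration.

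6. Prioritize candidates with effector-dependent death that disappears when an unrelated sensor is substituted. Infect the resulting stable lines, since recognition does not guarantee protection.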